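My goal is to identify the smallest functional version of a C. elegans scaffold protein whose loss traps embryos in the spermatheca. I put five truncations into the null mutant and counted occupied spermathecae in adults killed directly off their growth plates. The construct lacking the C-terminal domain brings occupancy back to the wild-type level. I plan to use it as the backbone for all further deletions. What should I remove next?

Before removing more, confirm that this backbone rescues transit in worms held still. Normal occupancy can coexist with frequent failure under immobilization, perhaps because body bends help squeeze embryos through. Support for this is slim, but every later construct depends on your answer.

Mount ten young adults each from the truncated and full-length rescue lines on 5% agarose with 0.05 µm polystyrene beads. Film first ovulations at one frame per second for up to 30 minutes, counting unfinished transits as failures. Treat the domain as dispensable only if full-length animals reliably succeed and the truncation matches their success and timing.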